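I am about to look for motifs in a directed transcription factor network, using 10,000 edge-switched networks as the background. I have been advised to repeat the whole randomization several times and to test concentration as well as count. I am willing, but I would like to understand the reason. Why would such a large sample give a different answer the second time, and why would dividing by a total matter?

The likely reason for the first effect is correlation. Each network is made by modifying its predecessor, so your sample holds less information than its size suggests. Whether the sampler lingers in poorly connected clusters of networks or simply switches too little between samples is unsettled. The effect itself is established: in the E. coli transcription factor network, under NetMODE's schedule, reruns can shift a subgraph's z-score p-value by many orders of magnitude.

The second effect is arithmetic. Concentration divides the count by all connected subgraphs of that size, and that total changes with rewiring. When the total grows proportionally faster than the count, concentration falls while count rises.

Do four degree-preserving runs of 10,000 with different seeds, save every network's counts, and compare histograms, means, standard deviations and verdicts. This can reveal instability under either explanation. For runs that conflict, try more switching first, and describe significance as unresolved if a second comparison still conflicts. Present each motif with its spread of p-values over the four runs, labeled separately for count and concentration.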